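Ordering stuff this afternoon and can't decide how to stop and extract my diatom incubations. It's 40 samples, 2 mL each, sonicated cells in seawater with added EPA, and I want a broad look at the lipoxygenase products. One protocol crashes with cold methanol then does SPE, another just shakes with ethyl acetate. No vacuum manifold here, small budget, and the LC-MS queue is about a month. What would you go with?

I'd use ethyl acetate, which is cheap, needs no manifold and recovers a broad range of products. Order a litre of HPLC grade, dry acetonitrile, glass tubes with PTFE-lined caps, and an internal standard such as 15-HETE-d8.

Stop each incubation with 4 mL of ice-cold ethyl acetate, add standard, acidify to about pH 4, and immediately vortex and spin. Extract again, then wash the pooled upper layers with water to remove salt and acid. Dry under nitrogen and store in acetonitrile at −80 °C. This is a precaution, since any leukotriene A-type epoxide surviving extraction could form methoxy artifacts during a month in methanol. Include boiled-cell controls with EPA to measure autoxidation, and a fresh extract on the run day to check storage.

Hydroperoxides may not survive the queue, so reduce half of each extract with triphenylphosphine before storage. SPE is mainly worthwhile for very polar products, and a syringe can replace the manifold.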